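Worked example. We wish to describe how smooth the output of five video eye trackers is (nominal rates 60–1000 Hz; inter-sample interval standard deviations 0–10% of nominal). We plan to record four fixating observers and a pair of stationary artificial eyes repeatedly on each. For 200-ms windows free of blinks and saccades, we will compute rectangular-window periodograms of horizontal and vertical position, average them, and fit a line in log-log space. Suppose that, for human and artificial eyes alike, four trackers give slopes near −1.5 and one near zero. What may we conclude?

A slope near zero means that successive position errors are roughly uncorrelated, while a slope near −1.5 means that slow fluctuations dominate and the trace looks smooth. Since stationary artificial eyes give the same slopes as human eyes, eye movement is not needed to produce either pattern.

One possible objection is that the periodogram assumes evenly spaced samples. Timing errors of 10% of an interval correspond to a phase error of roughly 0.3 radians at the Nyquist frequency, and less below it, redistributing at most around a tenth of a component's power. White noise stays white when sampled irregularly, and a steep spectrum is only slightly flattened at its upper end. By comparison, a slope of −1.5 represents about a thirtyfold fall in power per decade. Jitter of this size could neither create that fall nor erase it.

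The short rectangular window also deserves thought. Its leakage can make spectra steeper than about −2 appear shallower, and at 60 Hz a window holds only 12 samples, giving six frequencies from 5 to 30 Hz. This limits the precision of the exponents and means that different trackers are fitted over different bands. It does not turn white noise into a strongly sloping spectrum, so the contrast survives.

It may be concluded that four trackers deliver smooth, temporally correlated output, while the fifth delivers approximately white noise over the band measured. The smoothness arises in the recording systems, most probably through internal filtering, which could be confirmed by disabling the filters where possible. The slopes describe each tracker at the settings used. They are not evidence of ocular drift, nor do they rank accuracy or noise amplitude.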